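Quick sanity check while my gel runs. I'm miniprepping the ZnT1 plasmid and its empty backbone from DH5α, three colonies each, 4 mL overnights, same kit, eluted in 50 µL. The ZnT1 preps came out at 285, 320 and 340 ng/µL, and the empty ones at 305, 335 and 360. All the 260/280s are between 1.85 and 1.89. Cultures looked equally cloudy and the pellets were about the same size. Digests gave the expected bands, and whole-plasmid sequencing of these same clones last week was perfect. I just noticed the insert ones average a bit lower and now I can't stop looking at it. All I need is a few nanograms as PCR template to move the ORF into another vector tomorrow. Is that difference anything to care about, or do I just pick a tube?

Just pick a tube. The averages are 315 and 333 ng/µL, about 6% apart, while each set spans 55 ng/µL, so this is ordinary miniprep scatter. Your digests and sequencing already cover what matters.

Take the 320 ng/µL prep, dilute 1 µL into 319 µL of water to get 1 ng/µL, and use 1 to 2 µL in a 50 µL high-fidelity PCR. If the destination vector uses the same antibiotic, treat the product with DpnI so the template doesn't give you background colonies.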